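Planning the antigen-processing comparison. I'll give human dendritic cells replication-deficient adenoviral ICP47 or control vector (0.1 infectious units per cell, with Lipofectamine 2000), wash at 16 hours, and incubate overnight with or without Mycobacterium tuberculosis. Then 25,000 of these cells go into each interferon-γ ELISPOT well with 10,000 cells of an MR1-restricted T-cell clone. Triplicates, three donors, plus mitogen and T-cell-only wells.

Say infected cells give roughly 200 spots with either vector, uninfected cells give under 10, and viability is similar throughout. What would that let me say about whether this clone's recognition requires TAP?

Let's count how many presenting cells actually receive ICP47. At 0.1 infectious units per cell, Poisson statistics give about 9.5% transduced, even if every unit finds a cell. In each well we would have roughly 2,400 transduced cells and 22,600 with normal TAP, facing 10,000 T cells.

Could Lipofectamine rescue this? It helps adenovirus enter dendritic cells, which have little of its usual receptor, and it may recruit some particles that the titration missed. But we need about 2.3 effective units per cell to reach 90%, over twenty times the nominal dose, and that is unlikely.

Now suppose recognition depends entirely on TAP. We would expect 200 spots to fall to roughly 180, or not at all if presenting cells are in excess. That is within ordinary well variation, and the mitogen, background and viability controls would all look fine.

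So we could say that the clone responds to infected cells, but nothing about whether it requires TAP, however plausible independence is for MR1. We should titrate the vector upward, probably to tens or hundreds of units per cell, and confirm that most cells are transduced. If those same cells then lose recognition by a known TAP-dependent, classical class I-restricted clone, while still presenting its added peptide, an unchanged MR1 response would support TAP independence.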